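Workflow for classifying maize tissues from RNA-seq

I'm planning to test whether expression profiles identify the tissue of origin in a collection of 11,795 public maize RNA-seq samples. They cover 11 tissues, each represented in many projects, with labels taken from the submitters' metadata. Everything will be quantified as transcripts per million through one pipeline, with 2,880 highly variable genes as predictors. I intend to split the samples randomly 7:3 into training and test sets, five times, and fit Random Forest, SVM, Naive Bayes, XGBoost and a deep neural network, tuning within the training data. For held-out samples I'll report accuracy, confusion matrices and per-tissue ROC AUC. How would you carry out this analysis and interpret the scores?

Think about what a sample experiences before sequencing. A leaf is cut, perhaps waits several minutes, and is frozen. Wound and dehydration transcripts begin to rise, but it remains full of photosynthetic messages, just as endosperm retains its storage-protein messages. Handling would have to erase differences often reaching hundreds of fold to hide tissue identity, which is unlikely outside cases such as prolonged culture.

Could the dataset's structure produce high scores without any tissue signal? Size and correlated genes cannot predict held-out labels by themselves. Shared project signatures can help, because replicates will straddle a random split. However, every tissue appears in many projects, processing is uniform, and tissue differences generally exceed laboratory effects. I would expect modest inflation, with the biological conclusion intact.

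I would harmonise the labels, merge repeat runs of the same sample, transform to log2(TPM + 1), and use the same five stratified splits for every model. Keep gene selection, scaling and tuning within the training data. Report accuracy against the majority-class baseline, row-normalised confusion matrices and one-versus-rest AUCs, remembering that a high AUC can coexist with poor recall for a rare tissue. Add a split holding out whole projects to put a figure on performance in new studies.

Expect high accuracy, probably above 90% for the better models, with errors concentrated among related tissues and ambiguous labels. You can read that as good evidence that expression identifies tissue of origin in this collection.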